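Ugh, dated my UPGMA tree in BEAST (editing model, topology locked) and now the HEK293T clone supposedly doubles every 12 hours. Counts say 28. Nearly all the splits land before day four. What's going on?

My best bet is the locked topology. UPGMA misplaces cells when tapes are missing or editing is uneven, and an ancestor can carry only the leading edits shared by all its descendants. Misplaced cells therefore force nearly unedited ancestors. That probably pushes splits towards the root, which the tree prior reads as fast growth. Trust the counts for now: a 28-hour doubling gives only about 11 cells by day four, so there is room for only about ten splits.

The quickest test is to take 100 to 200 random cells and run them twice, once locked and once with the topology operators restored, using UPGMA only as the starting tree. Adjust the sampled fraction for the subsample. If the free run spreads the splits out and moves towards 28 hours, you have your answer, and several free subsamples can replace the big locked run. If those are too slow, multiply the original UPGMA branches by culture duration over root height and fit a birth-death sampling model with those times fixed. Its interval omits tree uncertainty, and its dates may still run early.

If both stay fast, check the settings next. The origin should equal the real culture duration. Estimate the sampling proportion and compare with a run fixed at cells in the tree divided by total cells at harvest, since even the counted value can bias growth, possibly because capture and filtering are uneven. Check each run's exp(net growth × days) against the harvest count. Confirm that you calculated doubling time as ln(2)/(birth minus death), since birth alone can look much too fast.

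Then look at the edit table. Missing tapes coded as unedited, sequencing errors and doublets all create false differences between relatives and push their splits earlier. Recode dropouts as missing, remove cells with conflicting reads at a tape, and rerun on the best-covered cells.

Finally, plot the number of filled sites per tape. If most tapes are full, or an earlier sample shows that editing had already plateaued, the recorder holds little information about late divisions and those dates mostly reflect the model. Rescaling won't rescue that. A run sampling from the prior alone will show how much the data contribute.

If none of this closes the gap, report growth from the counts and use the tree for relationships only. You can constrain growth to 28 hours to help date nodes, but it is then no longer an independent estimate.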